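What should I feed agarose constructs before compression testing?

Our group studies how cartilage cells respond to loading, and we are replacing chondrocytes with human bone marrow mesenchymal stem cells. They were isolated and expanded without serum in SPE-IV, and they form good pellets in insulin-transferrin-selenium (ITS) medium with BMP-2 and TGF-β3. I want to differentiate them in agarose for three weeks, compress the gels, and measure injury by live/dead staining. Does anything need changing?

Best answer: Yes, add 5% SPE-IV to your ITS medium for all three weeks. Pellet medium alone can let these cells die in agarose by day 10, and you could mistake that for compression injury. Pellets and embedded chondrocytes survive without the addition, so neither reveals the risk. Retaining a little expansion medium preserves viability while allowing cartilage differentiation. The protective ingredient is unknown, so don't count on albumin as a substitute. Support comes from just one laboratory, so stain unloaded, undigested gels fed with and without SPE-IV around day 10.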